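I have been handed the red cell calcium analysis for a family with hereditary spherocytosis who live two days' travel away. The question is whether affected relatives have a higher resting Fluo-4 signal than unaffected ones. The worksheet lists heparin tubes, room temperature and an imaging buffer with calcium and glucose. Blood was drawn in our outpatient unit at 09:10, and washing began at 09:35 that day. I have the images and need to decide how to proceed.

These images arise when dye inside washed cells binds free calcium, so brightness reflects the balance of entry and extrusion at the time of imaging. That balance depends on the condition in which the cells reach the buffer.

Had the tubes spent two days traveling warm, I would worry that fuel depletion and leakiness had raised the signal. I would want new blood in citrate-phosphate-dextrose-adenine at 4°C. Labs have had mixed results with storage, so I would also check that arrangement against fresh readings before relying on it.

But this blood was drawn here and washed twenty-five minutes later. The family did the traveling, and their cells had no time to starve in a tube. Heparin at room temperature was fine, and I have no reason to recollect.

I will confirm that loading and microscope settings matched, subtract background and summarize the cells for each relative. Then I will compare affected and unaffected people, reporting relative fluorescence because these Fluo-4 readings do not give concentrations.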